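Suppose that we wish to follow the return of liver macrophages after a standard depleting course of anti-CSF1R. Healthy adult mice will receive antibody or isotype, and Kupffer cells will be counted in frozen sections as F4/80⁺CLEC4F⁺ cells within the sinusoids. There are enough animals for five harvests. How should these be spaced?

The schedule assumes that targeting one molecule removes one known population. Such assumptions fail when a tool is carried into a setting where untested cell types share its target, and those cells are mistaken for the intended ones. In the acutely Candida-infected tongue, for example, four days of blockade removes Langerin⁺ dendritic cells and leaves macrophage-like numbers roughly unchanged, for unknown reasons. Even CD64 misleads there, since the dendritic cells express it strongly.

Healthy liver, however, is among the organs where macrophage dependence on CSF1R is well established. CLEC4F and position also identify Kupffer cells independently of that receptor, so the counts mean what they appear to mean.

Use an ordinary recovery series. Harvest just after the last dose, then at widening intervals, such as one, two, four and eight weeks, with isotype controls each time.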